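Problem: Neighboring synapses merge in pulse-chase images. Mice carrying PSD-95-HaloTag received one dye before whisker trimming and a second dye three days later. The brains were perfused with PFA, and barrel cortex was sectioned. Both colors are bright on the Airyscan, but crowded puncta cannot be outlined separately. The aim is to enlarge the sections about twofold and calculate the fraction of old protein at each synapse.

Move the gelled sections straight into pure water, omitting the usual protease or hot SDS. Each dye is held in the gel only through its protein, so digestion or denaturation can release signal even though the dye-tag bond is covalent. Intact tissue in the gel below stops at about twofold, and restraining it with PBS would only cost resolution.

Keep the recipe together, since light anchoring, low acrylate and intact tissue probably all contribute.

1. Anchor for 1 hour in PBS with 0.033 mg/ml acryloyl-X.
2. Shake on ice for 30 minutes in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO.
3. Polymerize in a chamber for 1 hour at 37°C.
4. Trim the gel and wash in pure water three times, 1 hour each. Room temperature is reasonable.
5. Mount in a glass-bottom well, pressing a coverslip onto four dabs of silicone grease. If gels drift, precoat with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
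6. Acquire Airyscan stacks with a 40×/1.2 water objective and voxels near 57 × 57 × 230 nm.
7. Register channels, segment synapses and subtract local background. Convert intensities to concentrations with identically imaged standards, then calculate pulse/(pulse + chase).

Results in water vary between labs, and unsoftened brain can crack with other recipes, so process one section first. Measure landmark spacing before and after, inspect for cracks and distortion, and compare background-subtracted fluorescence summed over matched regions. Dye becomes about eightfold more dilute, so dim voxels alone do not show loss.

How much dye softening would remove is unknown. Heavier fixation, tougher tissue or greater expansion may still require it, and shape measurements need a separate check of nanoscale isotropy.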